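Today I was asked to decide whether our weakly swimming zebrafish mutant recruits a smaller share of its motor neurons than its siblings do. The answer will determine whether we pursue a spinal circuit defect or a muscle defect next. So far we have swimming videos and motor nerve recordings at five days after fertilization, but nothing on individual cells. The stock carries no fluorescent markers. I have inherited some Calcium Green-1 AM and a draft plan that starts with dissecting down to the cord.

Motor neurons send axons into muscle, whereas spinal interneurons do not. That is probably why dye placed on intact muscle labels them selectively, and it gives me a way to get the right denominator for my recruitment fraction.

If I open the cord, I might count interneurons too. If I cut axons on the way, I could lose motor neurons and my nerve signal. Should mutant muscle tear more easily, the damage could even pass for a phenotype. I don't know how large these risks are, but I can avoid the dissection entirely by removing skin alone.

I'll make the stock from 50 µg of dye and 20 µL of Pluronic F-127:DMSO (1:4), then dilute it fiftyfold in Ringer's. Under 0.02% tricaine, each larva gets both midbody flanks skinned. The undamaged muscle then sits in dye, shielded from light, for a whole hour. I mustn't shorten this, because dim cells could be missed or misclassified. After thorough rinsing, I'll paralyze with 0.1 mM α-bungarotoxin, remove the anesthetic, and film at about 20 Hz alongside a nerve recording from an intermyotomal cleft.

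From background-subtracted traces, I'll compute (F − F0)/F0, taking about ten resting frames for F0. A rise above 10% counts as active, provided that clears the noise between swims. Recruitment is active cells divided by labeled cells for each episode, which I'll summarize per fish. Around two thirds is normal, with wide scatter, so silent cells stay in the denominator.

I expect most local motor neurons to load and few other cells, but support for that is slim and relies on a substitute dye. Before trusting a difference, I'll cross in a motor neuron GFP reporter and load both genotypes identically with Rhod-2 AM, just for counting. Roughly 85% of green cells should contain dye, and only about 5% of dyed cells should lack GFP.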